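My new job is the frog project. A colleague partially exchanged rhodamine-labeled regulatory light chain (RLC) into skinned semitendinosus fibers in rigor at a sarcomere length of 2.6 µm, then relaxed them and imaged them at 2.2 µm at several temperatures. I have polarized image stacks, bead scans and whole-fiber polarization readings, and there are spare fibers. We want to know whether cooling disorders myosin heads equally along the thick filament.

Subunits exchanged in rigor tend to end up preferentially outside filament overlap. Easier access seems to outweigh any loosening of RLC on strained heads. If I read a bright center as a special head conformation, I could be mistaking labeling history for structure. The expectation comes from rabbit psoas, and labs do not all agree, so I must check it in frog.

1. I'll locate overlap using the exchange length, because that is when the label went in. Taking thin filaments as roughly 1.0 µm, which I need to confirm, overlap began 1.3 − 1.0 = 0.3 µm from the M-line. I expect the proximal P-zone to be brightest, even after shortening.

2. I'll get the point spread function (PSF) from the beads. A width near 470 nm would merge the two P-zones across the bare zone.

3. I'll fit total intensity with separate P-, C- and D-zone densities, ρ, convolved with the PSF, starting nonspecific binding at 10%. A uniform model goes alongside it, because blur makes tips fade anyway.

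4. At each temperature, I'll use all four parallel and perpendicular excitation and emission combinations to obtain P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe's angle to the filament axis. This intensity-normalized quantity is my structural readout.

5. I'll extract zonal values from observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ is convolution, since brighter zones contribute more to each blurred pixel.

6. I'll repeat that fit with uniform density, expecting little change but verifying it. The sarcomere average should match the whole-fiber readings. Spare fibers labeled with troponin C should show flat relaxed P2 even if their I-bands are brighter.

7. I'll exchange a few fibers at a longer length. If access is the cause, the bright center should widen, though that prediction is still untested.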